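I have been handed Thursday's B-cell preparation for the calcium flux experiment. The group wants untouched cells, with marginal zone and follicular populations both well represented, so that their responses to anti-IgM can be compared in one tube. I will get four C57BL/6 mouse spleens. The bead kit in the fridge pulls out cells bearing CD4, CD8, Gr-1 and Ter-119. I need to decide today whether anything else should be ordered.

The anti-CD4 makes me pause. With rat spleen I would leave it out, because most rat marginal zone B cells display CD4, nearly half as brightly as T cells, and I would expect the beads to take them while sparing follicular cells. But these spleens come from mice, whose marginal zone B cells are CD4-negative. That antibody has no target on either population I want. I will use the kit as supplied, do my normal yield and purity checks, and order nothing.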